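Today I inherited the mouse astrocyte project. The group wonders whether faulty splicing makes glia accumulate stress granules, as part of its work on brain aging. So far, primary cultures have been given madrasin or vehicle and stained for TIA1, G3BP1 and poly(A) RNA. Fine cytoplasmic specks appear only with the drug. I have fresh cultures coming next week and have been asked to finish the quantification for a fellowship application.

I should challenge pretreated astrocytes with arsenite and identify those specks before counting anything more. Resting controls have almost no granules, so the present design can only show an increase. Yet splicing inhibition can remove nearly all capacity to make canonical granules, and our three stains also label other assemblies.

For identity, I will put arsenite-treated coverslips alongside and draw line profiles through TIA1 specks, scoring eIF3b, eIF4B and RPS6 individually. I will add cycloheximide (100 μg/ml, 30 min), which dissolves canonical granules by holding mRNA in polysomes. Other wells get ISRIB beforehand (5 μM, 3 h), and I will blot for phosphorylated and total eIF2α. Madrasin specks should lack those markers, withstand both drugs and leave phosphorylation unchanged. I need the whole pattern, because some noncanonical granules lack eIF3 or do not depend on eIF2α.

For capacity, the essential layout is vehicle, inhibitor, vehicle plus arsenite, and inhibitor plus arsenite, with 0.25 mM arsenite for the last half hour. I will start with 0.5 μM pladienolide B for 6 and 24 h, looking for smaller granules early and very few later. I will measure percent positive cells and area, nesting areas within culture preparations. Isoginkgetin, Sf3b1 knockdown and thapsigargin as an alternative stress will provide confirmation. The doses come largely from one human cancer line, so astrocytes need their own titration.

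If assembly fails, a shortage of cytoplasmic mRNA is my leading explanation. I will check that by FISH, verify that arsenite still triggers eIF2α phosphorylation, and look for recovery after washout. Ethynyluridine will tell me whether transcription has stopped, which would also suppress granules. An mRNA transfection rescue needs arsenite-free controls, since the mRNA itself can provoke granules.

For now, the application can say that madrasin induces stress-like granules containing our three markers. I cannot claim that faulty splicing causes them.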